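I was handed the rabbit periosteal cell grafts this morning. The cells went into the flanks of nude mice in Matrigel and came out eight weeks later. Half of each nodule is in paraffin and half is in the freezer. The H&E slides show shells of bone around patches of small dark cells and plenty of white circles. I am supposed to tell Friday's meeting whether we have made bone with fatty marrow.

A white circle appears when solvents strip a fat cell, but lingering Matrigel can leave the same picture. Counting circles could therefore invent fat. I will run perilipin on the paraffin halves and Oil Red O on the frozen halves, each beside fat handled the same way. Stained rims backed by lipid mean adipocytes. Two negatives with working controls mean non-adipocytic spaces, with gel my best guess by exclusion. Those dark cells could be inflammatory, so before saying "marrow-like" I need to see blood precursors, megakaryocytes and sinusoids, using a femur for reference.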